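How can a result go up when the thing measured hasn't changed? In urine testing, readings are divided by the sample's overall concentration to allow for water intake. After a long drink that divisor falls, and any signal that doesn't dilute with it appears to surge.

Cell biologists can be caught out similarly. They express an enzyme's phosphate-tagged form as a fraction of its total, but the drug CHIR99021 can shrink its target's total, lifting the fraction unaided. Both apparent increases come from underneath the dividing line.

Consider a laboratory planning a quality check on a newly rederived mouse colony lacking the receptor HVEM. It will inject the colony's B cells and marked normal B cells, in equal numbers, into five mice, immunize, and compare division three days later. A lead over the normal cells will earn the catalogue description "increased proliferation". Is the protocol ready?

Once again, the basis of comparison is exposed to the experiment. The normal cells are the divisor, and their mutant neighbours act as the drink or the drug does. Both populations need limited help from T cells, and normal cells divide less in this company. The catalogue could record their setback as the mutants' vigour.

Cells sharing a host aren't a fixed baseline, so the protocol needs five more mice, given normal littermate cells plus the same marked preparation under identical conditions. The laboratory should compare mutants with littermates, and separately compare the marked cells across groups. Without those comparisons, the entry should say only "divides more than competing wild-type cells".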